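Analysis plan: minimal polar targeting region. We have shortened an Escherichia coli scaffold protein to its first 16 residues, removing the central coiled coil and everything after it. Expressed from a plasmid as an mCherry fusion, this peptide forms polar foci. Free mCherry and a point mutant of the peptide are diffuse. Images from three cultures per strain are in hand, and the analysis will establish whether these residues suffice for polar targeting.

The deleted coiled coil may have paired this peptide, and mCherry, though nominally monomeric, can apparently substitute by self-associating. Both controls would still be diffuse. We will therefore judge sufficiency using monomeric superfolder GFP (V206K), alongside its dimerizing variants V206A and N149Y, matching linkers and protein levels and including each free tag. Foci with V206K will mean that no added dimerizer is needed. Foci with only the dimerizing fusions will be reported as "sufficient when dimerized." Evidence for this mCherry effect is limited, so our present images leave the question open.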